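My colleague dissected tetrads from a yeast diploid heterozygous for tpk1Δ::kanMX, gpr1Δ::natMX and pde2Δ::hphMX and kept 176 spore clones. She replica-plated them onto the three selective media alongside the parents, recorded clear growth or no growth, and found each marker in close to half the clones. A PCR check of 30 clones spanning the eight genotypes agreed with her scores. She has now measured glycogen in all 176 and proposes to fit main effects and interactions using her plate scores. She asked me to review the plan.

Her plan is sound, and she can fit the model with the genotypes she has.

Plate scoring needs more support when a deletion is marked with dsdAMX. That marker is read on D-serine, where selection depends on nitrogen source and uptake, and its calls can be wrong much more often than antibiotic calls even when parents and segregation look normal. In such a cross, I would ask for molecular typing of that locus in every clone.

Her cassettes are kanMX, natMX and hphMX, which are read on G418, nourseothricin and hygromycin. No genotype here rests on D-serine growth, so that concern does not apply. Clear plate scores and a spot check across the classes are the ordinary standard for these markers. Agreement in 30 clones only bounds the error rate below roughly 10% at 95% confidence, but nothing here gives her a reason to type the remainder.

She should code each locus from the plates, regress glycogen on the three genotypes and their interactions, and report the estimates with confidence intervals.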